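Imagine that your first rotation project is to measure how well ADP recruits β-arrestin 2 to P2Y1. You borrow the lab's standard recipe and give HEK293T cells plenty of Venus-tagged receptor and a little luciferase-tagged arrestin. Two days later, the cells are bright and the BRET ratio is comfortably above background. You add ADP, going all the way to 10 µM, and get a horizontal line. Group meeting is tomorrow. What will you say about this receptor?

If you say that it cannot recruit arrestin, you may have things backwards. P2Y1 is active without added ligand. The more you express, the more active copies you have, and eventually they engage so much arrestin that ADP can add nothing detectable. Your recruitment may be sitting in the baseline.

To find out, take receptor away, and take away far more than feels sensible. Halving the DNA could leave you on the same plateau, so cover a thousandfold range. In six-well plates, hold arrestin plasmid at 100 ng and try 1, 3, 10, 30, 100, 300 and 1,000 ng of receptor, making up the difference with empty vector. These are screening amounts, and you still have to find the optimum. Prepare donor-only cells too.

Next, split each transfection three ways. One portion gets vehicle, one gets 10 µM ADP, and one gets the inverse agonist MRS2500 at 1–10 µM. Read after 15 minutes, and divide acceptor light by donor light. Vehicle minus donor-only gives you net basal BRET. Ligand minus vehicle gives you ΔBRET.

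Now look at the two drugs together. With too much receptor, the baseline is high, ADP does little and MRS2500 pulls the signal down. As receptor falls, expect that drop to fade and the ADP rise to emerge. Run agonist curves wherever the rise is largest and reproducible, probably near the low end. Save high expression for inverse agonist curves.

Finally, check that luminescence stays level and that the baseline falls with receptor dose. Plotted against acceptor-to-donor expression, specific basal association saturates, while free Venus gives a shallow straight line. Repeat the baseline with 0.2 U/mL apyrase to test for released nucleotides. Expect it to persist, though that cannot exclude local release. And because the evidence comes from one tagged receptor in one cell line, titrate again whenever your system changes.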